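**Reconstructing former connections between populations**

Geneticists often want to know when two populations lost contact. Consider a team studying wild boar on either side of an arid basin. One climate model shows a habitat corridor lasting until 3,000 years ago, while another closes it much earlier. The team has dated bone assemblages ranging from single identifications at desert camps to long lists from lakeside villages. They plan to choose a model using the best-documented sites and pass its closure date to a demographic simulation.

The closure date depends on the model chosen, so that choice should hold across different selections of sites. Keeping only rich assemblages seems to offer a sharper test, but here it concentrates testing around lakes, where even sites without boar are probably predicted suitable. Easy desert absences vanish. Specificity, the true skill statistic (TSS) and AUC may decline while sensitivity and precision increase. This expectation rests on little evidence, so verify it by comparing how often poor and rich sites are predicted suitable, treating presences and absences separately.

Set thresholds from modern data and match records to all overlapping time slices. Score the full collection, then repeat at each minimum richness up to five or ten species, unless either class becomes scarce. Tabulate counts and prevalence.

Within each cutoff, compare sensitivity, a/(a+c), and Sørensen, 2a/(2a+b+c), where a counts true positives, b false positives and c false negatives. Rising prevalence alone lifts Sørensen, so also score a map predicting boar everywhere, and inspect TSS, AUC and modern fit. Prefer a model whose lead persists, even if its AUC declines. If the order reverses, simulate both dates.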